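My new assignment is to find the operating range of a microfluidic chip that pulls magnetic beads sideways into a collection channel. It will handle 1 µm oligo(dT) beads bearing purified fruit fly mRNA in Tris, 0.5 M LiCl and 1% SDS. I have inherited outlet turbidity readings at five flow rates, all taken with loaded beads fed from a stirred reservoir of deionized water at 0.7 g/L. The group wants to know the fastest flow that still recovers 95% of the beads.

I should repeat the flow series with freshly sonicated, loaded beads in the working buffer and base the limit on single beads. My instinct says that water keeps charged beads apart, but these can reach about 3 µm within minutes at this concentration, stirred or not enough to look uniform. With LiCl and SDS present, they remain close to 1.1 µm. Clusters cross the channel faster, so the inherited readings may flatter the chip.

Before each run I will probe-sonicate the feed. A minute at about 50 kW/m³ suits 0.4 L, but my reservoir is smaller, so I must confirm dispersion under the microscope. Starting with our most concentrated feed, I will take a size reading at once and another every five minutes throughout the run. If size creeps upward, I will redisperse, because clustering also lowers turbidity and could pass for recovery.

Then I can pick the highest flow that meets 95%. I cannot assume all bead types behave alike, so those size checks stay in. I also need to verify binding capacity and RNA quality after sonication.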